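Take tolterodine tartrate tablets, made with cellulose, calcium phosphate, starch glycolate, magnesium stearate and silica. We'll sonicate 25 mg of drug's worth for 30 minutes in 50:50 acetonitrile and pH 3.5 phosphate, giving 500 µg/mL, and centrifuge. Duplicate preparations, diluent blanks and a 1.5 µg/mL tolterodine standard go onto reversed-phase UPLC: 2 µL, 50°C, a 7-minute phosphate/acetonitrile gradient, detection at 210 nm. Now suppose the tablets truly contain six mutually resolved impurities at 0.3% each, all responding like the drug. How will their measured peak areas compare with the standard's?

We expect each impurity to match the standard, because 0.3% of 500 µg/mL is 1.5 µg/mL, with both concentrations expressed on the same salt basis. Each 2 µL injection then delivers 3 ng of each impurity, and equal responses give equal areas.

The tablet matrix could upset this if it retained the impurities or added overlapping absorbance at 210 nm, which a diluent blank would not reveal. However, these excipients are largely insoluble, lack strong chromophores and are mostly removed by centrifugation. Thirty minutes of sonication in acidic 50% acetonitrile should extract tolterodine and similar compounds well, with the organic solvent and buffer ions both discouraging adsorption. We therefore have little reason to expect appreciable loss or interference. Peak widths and heights may vary along the gradient, but that does not alter the integrated areas.

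We should see six peaks, each with approximately the same area as the standard, within ordinary preparation and integration error. Together they will give about six times its area, corresponding to 1.8% total impurities.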